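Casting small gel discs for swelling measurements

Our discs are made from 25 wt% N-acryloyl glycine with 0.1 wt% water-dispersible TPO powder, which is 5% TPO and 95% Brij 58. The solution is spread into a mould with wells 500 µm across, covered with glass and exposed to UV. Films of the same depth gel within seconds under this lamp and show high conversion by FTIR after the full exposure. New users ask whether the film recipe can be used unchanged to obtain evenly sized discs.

When gel particles begin as droplets at a nozzle, their size depends on interfacial tension. This powder is mostly surfactant, so 0.1 wt% can turn steady dripping into jetting, and droplet work should start near 0.001 wt% with about 20 minutes of UV. Here the mould sets the size and nothing pinches off into oil. Use the film recipe unchanged.

1. Prepare the solution near pH 3 with the usual 0.1 wt% powder, because that loading already cures this depth under this lamp. Shield it from light to prevent early gelation.
2. Fill the wells completely and scrape away the excess, since bubbles leave voids and overflow joins neighbouring discs.
3. Seat the glass cover flat to fix the thickness and limit oxygen entry from above.
4. Apply the full film exposure, because gelation comes before complete conversion.
5. Check diameters and FTIR conversion at the centre and edge of the mould, since illumination may vary. Extend the exposure if any discs remain undercured.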